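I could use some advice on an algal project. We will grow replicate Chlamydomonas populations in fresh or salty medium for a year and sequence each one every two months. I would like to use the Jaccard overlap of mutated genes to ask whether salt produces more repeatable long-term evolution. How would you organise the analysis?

Build two gene sets per population, one from all filtered mutations and one from mutations detected in two or more samples. One-time mutations in unshared genes lower Jaccard overlap by enlarging only the union. They can decide a treatment comparison in Bacillus velezensis pellicles, so check whether they do in your algae.

Calculate the gap in mean overlap both ways, permute medium labels among whole populations, and report both. A collapsing gap depended on transients, while a similar gap that loses significance suggests lower precision. Credit salt with more lasting parallelism only if the persistent sets support it.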